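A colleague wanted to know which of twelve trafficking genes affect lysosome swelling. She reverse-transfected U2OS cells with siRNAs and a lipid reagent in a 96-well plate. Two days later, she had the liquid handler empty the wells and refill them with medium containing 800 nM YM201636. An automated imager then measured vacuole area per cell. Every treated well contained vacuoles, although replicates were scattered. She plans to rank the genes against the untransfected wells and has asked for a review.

Each well's value arises from both the biology of its cells and the amount of inhibitor that stays dissolved. Emptying a well once leaves some transfection reagent, and YM201636 can readily precipitate in its presence. The siRNA wells may therefore have received less drug than the reference wells, making irrelevant genes look protective. Finding vacuoles everywhere does not settle this, because a partial dose can produce them.

I would repeat the plate before ranking anything. Program at least three gentle fill-and-aspirate cycles with warm, drug-free complete medium for every well, including controls, and keep the cells wet. Then dispense inhibitor diluted in fresh medium from a reservoir that has never held transfection mix. Do not count on the two-day wait to replace these washes.

Include reagent-only wells with drug and with vehicle. Inspect both for particles after dosing and before acquisition. If the drug brings crystals, or reagent-only cells respond less than untransfected cells, add wash cycles before increasing the concentration. This check matters because the advice comes from a bench observation, and three washes is not a tested optimum.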